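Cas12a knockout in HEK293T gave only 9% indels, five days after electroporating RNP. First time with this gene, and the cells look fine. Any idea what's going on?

My best bet is a weak guide, since Cas12a activity varies a lot between sites, though healthy cells also fit with poor delivery. Check that the target has a TTTV PAM immediately 5' of the protospacer (TTTT works poorly), that the crRNA scaffold matches your enzyme, and that your cells have no variant at the site.

The quickest test is to electroporate a validated control guide, such as a published DNMT1 or HPRT1 guide, alongside yours and two or three new ones. For AsCas12a, favour new guides whose first eight spacer bases are purine-rich, low in GC and low in U, as unrelated DNA tends to slow their target search less. The benefit in cells is uncertain, so use this only as a tiebreaker. Harvest at 72 hours. If the control edits well, take the best new guide forward.

If the control is also low, work on delivery. For 200,000 cells in 20 µL, try about 60 to 100 pmol of NLS-tagged enzyme with a slight excess of end-protected crRNA, complexed for 15 minutes at room temperature. Add about 3 µM electroporation enhancer DNA, which often helps considerably. An engineered enzyme such as AsCas12a Ultra is also worth using.

You may be undercounting too. T7E1 underestimates editing, so sequence the amplicon and run ICE or TIDE against unedited cells, remembering that Cas12a cuts about 18 to 23 bases from the PAM.

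If the gene could be essential, compare day 2 with day 7, as edited cells can disappear from a healthy-looking culture. If nothing improves, switch to Cas9 with two guides in an early shared exon.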